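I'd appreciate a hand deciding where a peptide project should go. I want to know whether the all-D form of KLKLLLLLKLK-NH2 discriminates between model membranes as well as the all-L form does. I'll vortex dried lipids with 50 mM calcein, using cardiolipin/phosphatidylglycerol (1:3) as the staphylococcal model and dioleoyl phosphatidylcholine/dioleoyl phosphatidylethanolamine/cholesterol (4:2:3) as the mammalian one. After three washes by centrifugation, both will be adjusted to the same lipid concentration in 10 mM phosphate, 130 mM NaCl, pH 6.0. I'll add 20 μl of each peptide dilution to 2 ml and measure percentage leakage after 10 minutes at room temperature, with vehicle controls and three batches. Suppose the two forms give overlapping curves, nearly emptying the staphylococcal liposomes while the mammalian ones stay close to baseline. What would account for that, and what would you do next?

Your mammalian liposomes contain a third cholesterol, which makes them harder to permeabilise. That resistance is part of what protects real mammalian membranes, so it belongs in the model, and detergent will still release their calcein to define 100% leakage.

The result would mean that both forms discriminate equally well over the range tested. Their lysines attract them to anionic cardiolipin and phosphatidylglycerol, and their leucines insert into the bilayer, while the neutral, cholesterol-rich membrane recruits little peptide. Mirror images share charge and hydrophobicity, so overlapping curves are expected.

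Next, compare S. aureus killing with haemolysis and mammalian cell viability. If the forms differ against bacteria, investigate chiral wall components such as peptidoglycan.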